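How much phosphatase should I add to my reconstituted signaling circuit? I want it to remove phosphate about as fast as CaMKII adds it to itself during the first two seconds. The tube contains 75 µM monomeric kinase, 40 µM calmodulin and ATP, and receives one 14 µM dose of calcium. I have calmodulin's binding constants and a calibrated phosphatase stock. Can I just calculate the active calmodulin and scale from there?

Your dose depends on the kinase rate, and getting that rate from equilibrium calmodulin loading could lead you to add vastly too much. Early phosphorylation can be overpredicted by a factor of a hundred or so when calcium is scarce, probably because few calmodulins have both lobes filled together. Counting only fully loaded calmodulin as a binding partner errs in the other direction, but just severalfold.

Simulate the loading over time instead. Give each lobe zero, one or two ions, let all nine combinations bind kinase with thermodynamically consistent constants, and make all calcium sum to 14 µM. Have bound subunits pair and react at roughly 1 per second when fully loaded, or 0.05 to 0.1 per second with one full lobe. Fully loaded species cannot exceed 3.5 µM altogether.

Then add your phosphatase's rate law and adjust its concentration until removal roughly matches production. Vary the pairing affinity to get a dose range. These expectations come from unvalidated monomer models, so confirm the dose with a broad titration.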